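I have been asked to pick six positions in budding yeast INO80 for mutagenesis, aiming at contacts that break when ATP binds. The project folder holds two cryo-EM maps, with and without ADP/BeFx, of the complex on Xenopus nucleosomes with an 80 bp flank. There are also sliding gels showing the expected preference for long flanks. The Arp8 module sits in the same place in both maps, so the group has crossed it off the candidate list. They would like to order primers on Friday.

I should repeat both maps with yeast H2A, H2B and H3 before choosing residues. Xenopus H4 can stay, since it barely affects the rate. This enzyme slides frog nucleosomes tens of times more slowly than its own, and they conceal its response to nucleotide. Our gels offer no reassurance, because flank preference survives the mismatch. With yeast histones, I expect the analog to close the ATPase lobes, unwrap more DNA and weaken Arp8 density. Weak density only suggests movement, but that module goes back on my list, and the primers can wait.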